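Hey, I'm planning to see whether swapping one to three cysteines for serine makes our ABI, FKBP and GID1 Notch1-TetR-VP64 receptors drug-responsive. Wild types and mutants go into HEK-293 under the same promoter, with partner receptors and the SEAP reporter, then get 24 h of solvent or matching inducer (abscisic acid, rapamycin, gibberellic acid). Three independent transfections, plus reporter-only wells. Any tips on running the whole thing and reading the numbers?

I'm assuming the binding domains face outward, so these normally intracellular proteins must fold in the oxidising ER. Removing cysteines could prevent stray disulfides there, and gibberellic acid's poor membrane permeability shouldn't matter at the surface.

What else do the inducers do? Abscisic and gibberellic acid should barely shift buffered medium at around 100 µM, and matched DMSO or ethanol near 0.1% should be harmless. Rapamycin, though, also inhibits mTOR, slowing growth and translation. My rough estimate is a SEAP loss of tens of percent over 24 hours, which could hide a marginal response but hardly a severalfold one. Reporter-only wells may be too dim to show this, so I'd add constitutive SEAP with and without each drug.

Then I think about the serum. It contributes alkaline phosphatase, which heating and homoarginine suppress, and sometimes tetracyclines, which release TetR from DNA. Enough to silence every receptor is unlikely with tetracycline-screened serum, and a soluble TetR-VP64 control would reveal it.

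Could handling switch the receptors on? If they retain Notch's calcium-dependent regulatory region, EDTA can open it, while trypsin can clip exposed domains. That matters mainly if cells are lifted after expression begins, so I'd seed first and transfect in place.

On balance, I'd go ahead. I'd keep total DNA and partner ratios constant, then add inducer in fresh medium the next morning to clear accumulated SEAP, starting at roughly 10 to 100 nM rapamycin and 100 µM of either hormone. After 24 hours, I'd heat supernatants at 65 °C for 30 minutes and measure the linear reaction slope. I'd compare basal activity, induced activity and their ratio, showing reporter-only background alongside. Rescue means higher induced output and greater fold induction than wild type, whereas a proportional rise in both conditions suggests more receptor or leakiness. For flat mutants, I'd check surface expression, since serine can also destabilise a fold.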